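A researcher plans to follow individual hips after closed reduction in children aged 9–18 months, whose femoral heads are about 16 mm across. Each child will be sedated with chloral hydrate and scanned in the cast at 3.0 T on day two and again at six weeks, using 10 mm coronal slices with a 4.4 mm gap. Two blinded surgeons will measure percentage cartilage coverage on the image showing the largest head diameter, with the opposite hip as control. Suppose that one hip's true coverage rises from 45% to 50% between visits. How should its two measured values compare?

From the hip's point of view, little happens during sedation and transfer. The cast holds it flexed and abducted, and its cartilage does not change shape over minutes. Sleep might relax the muscles slightly, but similarly at both visits, so the hip should arrive in the state of interest.

What changes is where it lands relative to the slices. These repeat every 14.4 mm, so a 16 mm head is represented by only one or two images, and the nearest slice centre can lie up to 7.2 mm from its equator. At one visit, a slice may contain the central 10 mm. At the next, the equator may fall in the gap, leaving slices that blend the front or back of the head with the rim and surrounding tissue. Choosing the largest diameter cannot recover a plane that was never imaged.

A five-point gain corresponds to only about 0.8 mm of coverage. By comparison, a section 5 mm off centre is about 12.5 mm wide and crosses a different part of the acetabular roof. Errors of roughly 1–2 mm, or 6–12 points, are therefore plausible. Both surgeons will share that error, and the opposite hip has its own slice offset.

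The two values will not reliably show the improvement: the second could be higher, unchanged or lower. Following individual hips requires contiguous slices of about 2 mm or less, preferably a near-isotropic 3D cartilage sequence reformatted through the head centre, with repeatability shown to be better than five points.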